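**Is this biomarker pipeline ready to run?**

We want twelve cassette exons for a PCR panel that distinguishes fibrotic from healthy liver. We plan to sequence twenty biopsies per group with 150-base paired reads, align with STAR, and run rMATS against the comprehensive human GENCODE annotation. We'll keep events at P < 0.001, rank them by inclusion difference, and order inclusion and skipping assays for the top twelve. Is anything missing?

**Best answer**

Your candidates come from a reference covering far more than the material in your tubes, and are then selected purely on how their numbers change. That kind of selection never asks whether a candidate is there at all. An absent one can score well, probably on signal from a real one with which it shares parts.

GENCODE includes isoforms that liver doesn't make. Some of your twelve could therefore have a path that exists only in the file, and you would buy assays with nothing to amplify.

rMATS takes its event templates from the annotation, so those isoforms can lengthen the significant list considerably. Some additions are real, while others are false structures that survive even your cutoff. Before ordering, verify inclusion and skipping separately, ideally against full-length liver transcripts. Otherwise, pool all forty biopsies, so that a form confined to fibrosis survives, and require split reads across the skipping junction and each of the two inclusion junctions. Don't rely on the summed inclusion count, which can conceal a zero on one side. This screen hasn't been validated, so confirm the finalists by RT-PCR.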